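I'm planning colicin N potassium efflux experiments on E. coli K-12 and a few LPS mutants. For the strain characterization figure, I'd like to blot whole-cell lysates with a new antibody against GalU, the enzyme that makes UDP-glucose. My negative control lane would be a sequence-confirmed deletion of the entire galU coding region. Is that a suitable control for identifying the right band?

Yes, go ahead. This strain causes trouble when it stands in for cells without the colicin N receptor, because it releases potassium almost like wild type, whereas the transferase mutants ΔwaaG and ΔwaaF do not respond in short, low-dose runs. Your blot detects the GalU protein itself, and a complete deletion cannot make that protein, whatever sugars remain on its LPS. Load equal amounts of parent and mutant lysate, confirm even transfer with a total protein stain, and assign GalU to the band of the expected size that appears only in the parent.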